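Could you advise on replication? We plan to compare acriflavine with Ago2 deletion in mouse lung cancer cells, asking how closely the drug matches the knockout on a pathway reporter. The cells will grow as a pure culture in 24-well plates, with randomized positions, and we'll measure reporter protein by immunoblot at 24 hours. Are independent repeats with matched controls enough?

Plate position often causes concern, but randomizing keeps it from favoring a treatment. Substituting a compound for a deletion raises another question, which is whether it reaches cells the deletion spares. In mice, acriflavine can match the knockout's growth effect and pass target controls, yet halve leukocytes where deletion triples them, and work without the adaptive immunity deletion needs. Action on host cells is the suspected cause. Other labs' findings vary, so it should be checked in animal work.

That problem requires a second cell population, and your wells contain only cancer cells. Drug and deletion act on the same population, and you are asking only about its reporter.

Go ahead with independent cultures on separate days, each including drug, vehicle, knockout and parental cells. Average replicate wells, treat day as a block, and report each effect with its confidence interval.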